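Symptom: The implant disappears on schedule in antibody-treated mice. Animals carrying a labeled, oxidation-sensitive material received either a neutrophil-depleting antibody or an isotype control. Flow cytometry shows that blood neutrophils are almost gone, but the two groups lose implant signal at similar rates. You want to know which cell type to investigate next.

Keep investigating neutrophils. Even a tenth of the normal number at the implant, continually replenished, may oxidize it at nearly full speed, so overlapping curves cannot show that other cells took over.

Repeat the experiment in mice lacking gp91phox, alongside controls of the same sex and background. Separately, follow implants after irradiation and stem cell transplantation. If the mutants retain their implants, and transplanted mice start losing theirs when neutrophils reappear, the results support a key neutrophil role. The survivor explanation remains unproven, and establishing specificity requires neutrophil-restricted deletion or rescue.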